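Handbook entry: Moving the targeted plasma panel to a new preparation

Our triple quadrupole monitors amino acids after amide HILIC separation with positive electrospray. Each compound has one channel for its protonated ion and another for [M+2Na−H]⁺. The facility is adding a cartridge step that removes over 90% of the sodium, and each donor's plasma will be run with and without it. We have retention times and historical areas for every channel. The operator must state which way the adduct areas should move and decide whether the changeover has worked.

These areas arise in the ion source, before any mass selection, and roughly follow recovery × ionization efficiency × adduct fraction. Sodium feeds adduct formation, but its broad band also suppresses ionization. Removing most of it can restore efficiency while leaving enough to form adducts. A rule that every adduct must shrink could therefore reject a successful cleanup.

1. Locate sodium by monitoring its formate cluster at m/z 226.95, since the predictions depend on elution order.
2. Record the expected directions. **Polar amino acids eluting after sodium should give larger adduct areas.** Early, less polar ones such as leucine should give smaller areas, and valine may hold steady. The evidence is limited and does not separate polarity from retention, so verify this locally.
3. Add 300 µL of cold acetonitrile to 100 µL of plasma to remove protein. Prepare two aliquots per donor so that one can serve as the precipitated-only reference.
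4. Load one supernatant on a conditioned 30 mg mixed-mode strong cation exchanger. Save the flow-through, which contains analytes.
5. Elute with 500 µL of methanol followed by 500 µL of 1:1 methanol and water, both with 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which displaces sodium.
6. Pool the three fractions. Dry both preparations and dissolve each in 100 µL of 90% acetonitrile so that their areas are comparable.
7. Compare absolute areas channel by channel, because a falling adduct fraction can conceal a rising area.
8. Infuse labelled analytes after the column during injections of both extracts and solvent. Plot 100 × (extract signal / blank signal) − 100 for each ion. Less negative values at an analyte's retention time show relief from suppression.
9. Require at least five of eight spiked levels within ±15% of nominal, because adduct responses can saturate.
10. Check an extraction blank for plasticizers that suppress early peaks, and check arginine recovery, since the cartridge partly retains it.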